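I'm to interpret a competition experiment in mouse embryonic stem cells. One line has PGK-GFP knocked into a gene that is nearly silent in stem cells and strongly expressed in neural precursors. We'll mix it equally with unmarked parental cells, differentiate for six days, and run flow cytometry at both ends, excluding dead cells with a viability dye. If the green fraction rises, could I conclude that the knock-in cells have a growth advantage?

Dying cells often autofluoresce during differentiation, but the viability gate removes them.

What bothers me is using a label to count cells while the gene that houses it changes state. A promoter dropped into such a gene may become more active along with it, possibly under the influence of local enhancers or opening chromatin. More cells then cross the detection threshold without any change in the population's makeup.

Here differentiation turns the host on. Carriers that were too dim on day zero could be counted on day six, and I would report an advantage that doesn't exist. A rise alone wouldn't justify the conclusion.

My grounds come from early mouse embryos, where PGK reporters become visible with strong zygotic expression of their hosts: around eight cells at Pou5f1, and only in blastocysts at Sox2. That is thin evidence for cultured cells, but enough that I should predict detection from this particular locus and test it. I'll differentiate pure knock-in and pure parental cultures beside the mixture, and measure what fraction of known carriers scores green at each time. If it stays near one, the counts stand. If it climbs, I'll divide each mixed culture's green fraction by that day's detectable fraction, or measure the allele by digital PCR wherever detection is poor. I'll claim an advantage only if the share of carriers itself increases.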